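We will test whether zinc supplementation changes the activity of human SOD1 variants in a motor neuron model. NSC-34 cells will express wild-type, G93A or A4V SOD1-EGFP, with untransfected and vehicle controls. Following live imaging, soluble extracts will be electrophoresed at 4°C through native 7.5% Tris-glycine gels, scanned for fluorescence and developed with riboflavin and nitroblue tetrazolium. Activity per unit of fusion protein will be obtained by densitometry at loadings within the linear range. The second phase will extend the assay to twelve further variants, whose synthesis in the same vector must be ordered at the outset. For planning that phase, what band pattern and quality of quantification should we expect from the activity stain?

The simple expectation is a purple gel with clear bands for mouse SOD1, mitochondrial SOD2 and the fusion, with only the last being fluorescent. Cold native conditions should preserve both fluorescence and activity, and your linear loadings address saturation. Misfolded A4V may fluoresce while contributing little activity, but that is part of what you want to measure.

What does the fusion do in the cell before extraction, though? SOD1 is a dimer, and NSC-34 cells supply their own subunits, which can pair with human ones. I would therefore expect fusion homodimers plus mixed dimers carrying one EGFP. A mixed dimer contains an active mouse subunit, so even a dead variant could give a fluorescent, active band. Its share will depend on expression level, time and dimer stability, and possibly on zinc. Untransfected controls cannot correct for a species they lack.

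Could you just measure the homodimer? Only if it resolves. Native mobility depends on charge as well as size, and a 7.5% gel sieves modestly, so the added mass of EGFP does not guarantee separation from the endogenous activities. Activity bands are also broad because they are zones of inhibited staining, so neighbors can merge even when fluorescence looks sharp. G93A and A4V preserve charge, but any charge-changing variants among the next twelve could shift into or out of overlap.

I would plan for multiple, possibly overlapping bands and only semiquantitative activity per unit of fusion, with modest zinc effects hard to distinguish. I'm fairly confident about mixed dimers, and less sure how much they will overlap on your gels. Since the order cannot wait, have the inserts made with flanking sites that allow easy retagging. Then use phase one to check that the fluorescent homodimer separates from every other activity, moving to a Sod1 knockout background for phase two if it does not.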